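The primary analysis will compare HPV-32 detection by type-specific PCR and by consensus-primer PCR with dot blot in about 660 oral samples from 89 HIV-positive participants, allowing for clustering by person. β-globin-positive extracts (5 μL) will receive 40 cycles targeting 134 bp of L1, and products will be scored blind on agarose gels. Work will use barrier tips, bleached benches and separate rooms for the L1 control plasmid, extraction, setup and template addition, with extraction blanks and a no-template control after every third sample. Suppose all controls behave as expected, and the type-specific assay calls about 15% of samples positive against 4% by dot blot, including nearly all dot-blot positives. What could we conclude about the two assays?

I am looking at about 99 positives against 26, so I need to explain roughly 73 extra calls. Following the viral DNA from the mouth into the extract, I see losses during sampling and purification, but these affect both assays alike. The β-globin result shows that amplifiable DNA survived.

Could target enter along the way from the plasmid or earlier products? Forty cycles would reveal even a trace. However, contamination would have to affect more than one in ten otherwise negative reactions. At that rate I would expect roughly 25 of the 220 or so no-template controls to be positive, yet they and the extraction blanks are clean. An occasional event remains possible, but it cannot plausibly explain the gap.

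At amplification, the paths separate. Consensus primers compromise on sequence match, generally need a longer intact template, and can be taken up by other HPV types, which are common in people with HIV. Their product must then hybridise well enough to give a visible dot. Scarce or fragmented HPV-32 can be left behind at these steps, while matched primers for 134 bp would recover it. That predicts the pattern described, with nearly all dot-blot positives contained in a larger set.

Finally, the product becomes a band, which tells me its size but not its sequence. A related type or human DNA could contribute, but it would need to give a band of the right size in dozens of samples to erase the difference. Nothing given points to that, and sequencing some discordant products from different participants would confirm their identity.

Provided the difference holds after clustering, I would conclude that the type-specific PCR detects HPV-32 in nearly four times as many samples, most likely because it is more sensitive, and that the consensus assay substantially underdetects this type. Neither is a reference standard, so the comparison does not give absolute sensitivity or specificity.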